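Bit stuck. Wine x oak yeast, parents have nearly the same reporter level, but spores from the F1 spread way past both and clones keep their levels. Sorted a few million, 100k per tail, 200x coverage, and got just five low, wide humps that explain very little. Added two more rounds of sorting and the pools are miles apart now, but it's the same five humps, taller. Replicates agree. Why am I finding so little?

Most likely the trait is highly polygenic and one meiosis hasn't separated the loci. Each parent carries many small plus and minus alleles that cancel until meiosis reshuffles them, hence the spread. After one meiosis, linkage blocks are long, so neighbors acting in the same direction merge into wide humps and opposing ones hide each other. Extra sorting adds no recombination, so it mostly amplifies the same humps. With your pool sizes and agreeing replicates, more cells or depth won't help much.

For the next map, I'd intercross the unselected population for at least two more rounds of mating and sporulation, or to about F6 to F12 if time allows, keeping it large and killing unsporulated cells each round. Start from unsorted spores, since your selected pools may have lost alleles along with their neighbors. Then sort haploids within a narrow size gate, ideally on the ratio to a second, constitutive color, and sequence an unsorted pool alongside. If time is short, drop a repeat sort before a meiosis. The gain may not hold in every cross, so check after the third meiosis by comparing signed frequency differences with your current map. If linkage was hiding loci, some humps should split and new peaks appear in both replicates.

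Two other causes are worth checking. You may be underestimating the humps, since pool frequencies convert poorly to variance explained, especially when single-cell fluorescence includes noise and cell size. Alternatively, some heritable variation may barely register in allele frequencies, because it comes from interactions between loci, aneuploidy or mitochondrial defects.

To tell these apart, measure about 200 unsorted spore clones in replicate, normalized for size, and sequence them at low coverage. Fit the five loci to the clone means and compare the variance explained with the repeatability. If they explain most of it, your estimate was the problem. Otherwise, test interactions among them, check chromosome copy number from read depth, and patch the extremes on glycerol to spot petites. If those show little, many small loci is the answer. You can check depth in your existing pools today, including at the reporter, and see whether the tails differ in scatter or DNA content.

If you mainly want to account for the variance, use about a thousand individually genotyped and phenotyped segregants instead, which gives you effect sizes and interactions directly.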